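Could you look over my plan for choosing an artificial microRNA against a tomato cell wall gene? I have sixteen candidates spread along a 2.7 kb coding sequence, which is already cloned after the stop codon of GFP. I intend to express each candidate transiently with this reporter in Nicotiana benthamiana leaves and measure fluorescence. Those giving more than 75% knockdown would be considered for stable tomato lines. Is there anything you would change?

I would test the reporter before letting it reject anything. In transiently transfected HEK293 cells, most shRNAs against HIV-1 Gag, Pol and Env show less knockdown on 1.5–3 kb inserts behind GFP than on fragments of about 500 bp. The difference averages some 15 percentage points, which pushes many good hairpins under a cutoff like yours. Nobody should take that as established for plant microRNAs, but finding out costs you only one clone.

1. Run your candidates on the existing reporter, then choose three to five middling ones with neighbouring sites, preferably far from GFP.
2. Clone one 500 bp fragment covering those sites directly after the GFP stop codon, keeping the rest of the vector the same.
3. Compare the two reporters side by side in three independent infiltrations. Include empty-vector and non-targeting controls, with an untargeted red reporter in every patch.
4. Read all patches at the same time after infiltration. Divide green by red, divide that ratio by the empty-vector ratio for the same reporter, and subtract the result from one to get fractional knockdown. This corrects for delivery, but it would not remove a penalty from the long insert.
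5. If the short reporter raises knockdown by more than the variation between replicates, split the remaining target regions into reporters of 425–650 bp and test each candidate against its own fragment. Some may stay weak, and the ranking will not necessarily be more accurate.
6. If it makes no such difference, keep the long reporter, and consult the native transcript before dropping weak or inconsistent candidates.
7. Favour candidates above 75% whose red signal stays near the control's, and confirm them against the native tomato transcript.

Make the 500 bp clone now, and hold the stable transformations until that comparison has told you which reporter to use.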